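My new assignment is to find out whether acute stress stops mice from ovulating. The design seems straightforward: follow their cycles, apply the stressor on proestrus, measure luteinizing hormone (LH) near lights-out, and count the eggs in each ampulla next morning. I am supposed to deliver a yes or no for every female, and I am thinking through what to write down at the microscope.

A yes is easy, but what justifies a no? Eggs only pass through the ampulla. If stress made a female ovulate ahead of schedule, I could see flat evening LH and miss her eggs entirely. I will therefore follow every empty ampulla by picking apart the rest of that oviduct, writing down both the number of eggs and their location. Eggs nearer the uterus will mean "probably early," since location is indirect evidence. I will enter a no only after searching both tubes completely, and even that will mean "none detected by collection."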